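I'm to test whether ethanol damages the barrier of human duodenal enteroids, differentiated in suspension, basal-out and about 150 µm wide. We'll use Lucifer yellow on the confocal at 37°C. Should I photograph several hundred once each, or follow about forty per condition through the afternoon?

A single photograph gives me a stock, and I want a flow. Stocks stay low whenever loss keeps up with supply. I remember that a tag on new histones barely registers at repaired yeast DNA, probably because it is stripped off soon after arriving.

My dye could vanish similarly through damaged junctions. Jejunal enteroids grown like mine can concentrate it in healthy lumens, probably via apical BCRP, so I might mistake injury for protection. Labs differ on this, and mine are duodenal, so I'll check untreated loading first.

If they load, bright won't mean leaky, and I'll follow the forty for retention. I'll preload at 100 µM for about 30 minutes, add ethanol, and track lumen-to-bath ratios for 90 minutes in calcium-containing medium. Then I'll give EDTA in excess of divalent cations for 30 minutes, which should sharply dim the intact ones.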